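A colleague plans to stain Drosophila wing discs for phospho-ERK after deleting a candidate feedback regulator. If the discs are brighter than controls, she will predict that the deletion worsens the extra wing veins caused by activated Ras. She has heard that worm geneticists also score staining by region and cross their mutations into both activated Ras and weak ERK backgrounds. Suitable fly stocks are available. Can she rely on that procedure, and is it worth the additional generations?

Most people would average the fluorescence across each disc and read an increase as stronger signaling. Used alone, that reasoning can predict an interaction backwards. In the C. elegans gonad, deleting rskn-1 adds phospho-ERK at the loop. Yet it suppresses the small oocytes of activated Ras at 25 °C and enlarges the oocytes of a weak ERK mutant at 20 °C. Neither effect appears at the other temperature. A gene's proposed function is no safe shortcut either: labs differ over whether removing the putative phosphatase LIP-1 increases or decreases germline signaling.

The crosses will answer her question about veins directly. Whether the procedure gauges signaling itself any better than staining is less certain, and the reversal seen in worm oocytes need not recur in a wing. I recommend it as a test of her particular prediction, with these steps.

1. Prelabel control and mutant discs with different marker antibodies, then pool them for the phospho-ERK incubation. Mount them together and set exposure on the controls.
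2. Score vein primordia, intervein regions and the margin separately. A local increase in a mutant with normal adult veins deserves particular attention.
3. Put the deletion into both the activated Ras stock and a weak allele of rolled, the fly ERK gene. Score veins beside each single mutant. Most of her effort belongs here.
4. Compare the genotypes under both milder and stronger conditions. Worms are scored at 20 °C and after 24 hours at 25 °C from mid-L4, but she should choose conditions suited to her stocks.
5. Measure phosphorylation of an ERK substrate before asserting that kinase activity has changed.

She should set up both crosses now. If the deletion reduces Ras-induced veins, she should report it as a suppressor of that phenotype, however bright the discs are.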